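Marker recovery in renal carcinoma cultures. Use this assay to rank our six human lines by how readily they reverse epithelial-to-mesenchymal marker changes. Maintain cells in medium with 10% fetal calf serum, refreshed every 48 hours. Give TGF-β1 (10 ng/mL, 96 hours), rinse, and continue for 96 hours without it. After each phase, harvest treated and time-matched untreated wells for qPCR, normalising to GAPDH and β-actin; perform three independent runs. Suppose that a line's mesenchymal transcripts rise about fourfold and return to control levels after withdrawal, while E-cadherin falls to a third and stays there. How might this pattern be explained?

What I am measuring is each transcript's average abundance in the attached cells, relative to two references and to an untreated culture of the same age. If the cells had recovered completely, every ratio should return to about one. So what else could hold E-cadherin at a third?

My first thought is leftover TGF-β1, since a rinse may leave matrix-bound ligand and the cells can make their own. But signalling strong enough to maintain the full E-cadherin drop should keep at least some mesenchymal transcripts raised, and they have returned to baseline. A weak contribution is possible, but simple carryover fits poorly. Any TGF-β in the serum is shared with the controls.

Could the denominator be responsible? Untreated cells may become denser over eight days and raise their E-cadherin, concealing recovery in the treated wells. To hide full recovery, that effect would have to be about threefold and happen to preserve the earlier ratio. That seems less likely than continued repression, and comparing the existing control values at the two harvests would reveal it. Reference drift fits worse still, because it would shift the mesenchymal ratios too.

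I also remember that some renal carcinoma lines express very little E-cadherin, so ratios near the detection limit can be unreliable. That would require very late, scattered Cq values, whereas the same threefold deficit at both harvests across independent runs suggests a measurable signal.

I would read this as real, partial reversal at 96 hours. The mesenchymal transcripts depend on continued stimulation and decay after withdrawal, while E-cadherin restarts more slowly, plausibly because repressors such as ZEB1 or repressive chromatin persist at its promoter. The averages do not establish that mechanism, show whether every cell behaves alike, or prove permanence, which would need a longer washout. I would rank this line as recovered for mesenchymal markers but unrecovered for E-cadherin, below lines that restore both.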